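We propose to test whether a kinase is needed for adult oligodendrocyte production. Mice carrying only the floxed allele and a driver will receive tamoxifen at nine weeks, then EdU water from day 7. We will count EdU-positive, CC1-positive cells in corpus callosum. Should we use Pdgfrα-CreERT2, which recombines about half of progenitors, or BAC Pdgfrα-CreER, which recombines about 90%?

Choosing a driver to follow a lineage normally means asking what it will be paired with, since selectivity with one reporter needn't carry over to the next. The stronger line here (Kang) can give uninterpretable, CNS-wide labeling with Tau-mGFP even at one dose, perhaps because neurons recombine. That is why Tau-mGFP tracing calls for the weaker line (Rivers).

But that failure requires the reporter, and these animals have none. New cells will be identified by EdU and an antibody, with no GFP to obscure them. The weaker driver would merely leave about half the progenitors intact and dilute any effect.

I recommend the BAC line. Give EdU at 0.2 mg/mL for about 24 days, make the usual check that nearly all progenitors take it up, and compare densities as proposed.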